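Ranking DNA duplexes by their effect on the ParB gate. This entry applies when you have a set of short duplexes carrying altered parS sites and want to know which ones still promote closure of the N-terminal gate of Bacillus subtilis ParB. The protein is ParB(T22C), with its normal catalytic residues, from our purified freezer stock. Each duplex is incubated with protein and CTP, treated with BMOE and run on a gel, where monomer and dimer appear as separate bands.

Use dimer fraction as usual. This readout misleads when it stands in for chromosome association in cells, where much of the localized ParB apparently has an open gate. Here the protein is purified, a setting in which CTP and parS give a clear dimer, and closure itself is the question.

1. Keep protein, CTP and duplex concentrations equal across reactions, so that only the site varies.
2. Include intact parS, scrambled DNA and no CTP as controls, because they establish the range and background.
3. Add BMOE after the same incubation time in every tube, then quench with excess thiol. Equal timing matters because the reagent captures the conformation present during treatment.
4. Run SDS-PAGE and quantify unsaturated bands. Calculate dimer / (dimer + monomer), which corrects for differences in the amount applied to each lane.
5. Rank the duplexes against the controls using independent repeats, so that small differences can be judged against scatter.

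Report the ranking as gate closure under these reaction conditions. No additional assay is needed.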